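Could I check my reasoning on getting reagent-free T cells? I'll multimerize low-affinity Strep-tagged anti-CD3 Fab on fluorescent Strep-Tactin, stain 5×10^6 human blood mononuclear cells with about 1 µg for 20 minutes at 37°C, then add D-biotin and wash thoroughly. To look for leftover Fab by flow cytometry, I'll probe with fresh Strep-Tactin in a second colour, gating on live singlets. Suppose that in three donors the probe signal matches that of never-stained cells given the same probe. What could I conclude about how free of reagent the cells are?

Biotin breaks up the multimer, the weakly binding Fab monomers fall off, and fresh Strep-Tactin reports any tags left behind. But that probe cannot cross the membrane of a live cell, so I have to ask whether any reagent could have gone inside.

Here it easily could. Multimerized anti-CD3 clusters the T-cell receptor, and at 37°C that drives endocytosis within minutes. Twenty minutes is long enough for appreciable uptake, and washing will not retrieve Fab or Strep-Tactin from endosomes. A cell carrying internalized reagent would give the same blank probe signal as a clean cell, and three donors would simply repeat that blind spot.

Your first colour helps, so compare it with never-stained cells. Fluorescence remaining after biotin would indicate retained Strep-Tactin, probably with Fab. Its absence is less decisive, since the Fab itself is unlabelled and some dyes fade in acidic endosomes. To follow the Fab, label it directly with a pH-stable dye and measure total cell fluorescence after release, using confocal imaging to locate it.

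I would move staining, biotin release and washing to 4°C, which largely stops both uptake and receptor signalling, and run your 37°C condition alongside for comparison.

As it stands, you can conclude only that no accessible Fab is detectable on the surface, provided the probe lights up a Fab-bearing control. You cannot call the cells reagent-free, and they probably carry some internally.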